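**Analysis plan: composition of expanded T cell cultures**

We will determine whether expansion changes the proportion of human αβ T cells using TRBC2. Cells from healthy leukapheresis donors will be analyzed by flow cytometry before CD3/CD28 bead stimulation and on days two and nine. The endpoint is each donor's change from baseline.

Bead stimulation can lower surface receptor, so TRBC1-negative cells cannot be assumed to express TRBC2. That inference will be allowed only at baseline, given two clean peaks.

The endpoint will use TRBC1/TRBC2 co-staining, with all live αβ T cells as the denominator and double negatives reported separately. We will not normalize to single positives, which leaves detection bias. SAM.2 can undercount relative to JX1.1, although findings vary by laboratory. We will therefore test both on resting healthy cells and retain one giving distinct clusters with no more than about 3% double negatives.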